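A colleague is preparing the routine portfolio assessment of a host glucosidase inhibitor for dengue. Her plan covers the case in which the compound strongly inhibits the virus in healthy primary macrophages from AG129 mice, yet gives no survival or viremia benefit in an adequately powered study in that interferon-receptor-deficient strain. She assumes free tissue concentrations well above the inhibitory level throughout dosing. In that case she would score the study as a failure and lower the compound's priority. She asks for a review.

A mouse strain can give a misleading verdict on a host-directed drug when the drug does not work in that strain's own cells. Trifluoperazine raises this concern, as it curbs dengue in wild-type macrophages while doing nothing in AG129 macrophages. When activity has been shown only in normal cells, I ask for drug and vehicle to be compared in macrophages from both strains before anyone acts on a negative AG129 study. If the wild-type cells alone respond, the candidate is held for testing in an interferon-competent system.

Her plan already answers that concern, because the responsive macrophages come from AG129 mice. The compound can evidently act in a dengue target cell with this genetic background and without these receptors. Her exposure condition also rules out underdosing, and the study is large enough to find a worthwhile benefit. Adding wild-type macrophages would not change how the failure should be read.

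I approve the plan as written. If that outcome occurs, she should count it against the compound and lower its priority.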